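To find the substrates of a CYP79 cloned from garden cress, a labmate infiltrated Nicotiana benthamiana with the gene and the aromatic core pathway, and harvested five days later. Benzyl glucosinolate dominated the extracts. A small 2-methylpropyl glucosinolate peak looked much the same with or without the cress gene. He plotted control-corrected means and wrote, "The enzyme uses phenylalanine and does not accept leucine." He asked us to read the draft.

The phenylalanine claim stands, since that product towers over the background. The leucine claim does not follow. A vigorous phenylalanine-using CYP79 can push the host's 2-methylpropyl glucosinolate below detection. His small peak could therefore come from the leaf, the cress enzyme, or both.

He should infiltrate three treatments together: the cress gene, no CYP79, and the phenylalanine-specific CYP79A2, with equal strain doses and the same partner genes. The new figure should display uncorrected values for each product and mark the detection limits.

Should a comparably productive CYP79A2 remove the peak while the cress enzyme retains it, he has a sign of minor leucine activity. Microsomes supplied with just leucine would let him check for the oxime. He should not use CYP79A2 as a baseline to deduct, because the effect is sparsely documented and may vary with enzyme strength.

Excluding leucine also requires a repeat with the aliphatic core pathway. For now, he can write, "With the aromatic pathway in this host, the enzyme accepts phenylalanine, and leucine use remains unresolved."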